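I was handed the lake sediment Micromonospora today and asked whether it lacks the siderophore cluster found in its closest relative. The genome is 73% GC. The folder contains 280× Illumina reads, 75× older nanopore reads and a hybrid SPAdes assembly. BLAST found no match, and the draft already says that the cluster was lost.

I can't accept that yet. SPAdes starts from a short-read graph, which at this GC can omit entire clusters despite high depth. I'll run Canu on the nanopore reads alone, polish with Pilon, and align both assemblies as DNA. Then I'll map raw long reads to the relative. "Lost" stays only if the new assembly lacks the cluster and the reads leave it uncovered, ideally joining its flanks. Some labs get nearly complete hybrids and others don't, so I need this check on our own strain.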